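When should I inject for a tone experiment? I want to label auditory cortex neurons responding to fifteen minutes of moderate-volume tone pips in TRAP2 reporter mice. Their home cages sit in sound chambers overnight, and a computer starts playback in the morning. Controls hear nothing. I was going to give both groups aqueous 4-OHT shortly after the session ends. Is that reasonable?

Yes, keep that schedule. A delay of around five hours is useful when administering a stimulus excites the target region and the stimulus's own effect lasts longer, as with injected formalin in the central amygdala. Your computer plays tones to undisturbed mice, so delivery adds no handling or needle response that needs to fade. The sound is also brief, and waiting hours would sacrifice the cells you want. Inject soon after playback, treat the silent controls identically, and return everyone to quiet chambers while the drug acts.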